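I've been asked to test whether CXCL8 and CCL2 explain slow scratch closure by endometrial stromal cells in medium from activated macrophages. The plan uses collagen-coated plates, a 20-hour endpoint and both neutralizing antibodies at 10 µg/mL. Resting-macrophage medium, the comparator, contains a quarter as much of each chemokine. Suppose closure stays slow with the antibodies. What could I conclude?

The intervention aims for zero, yet the healthy comparator isn't at zero. If a function peaks at an intermediate level of some signal, too much and too little can give the same reading, and a strong blocker can carry cells straight from one to the other.

My slow wells could therefore mean either that these chemokines are irrelevant or that I had exchanged an excess for a deficit. Clearing them of blame could be a false negative. Trophoblasts appear to behave this way, needing baseline CXCL8 and CCL2 while being slowed by more. For stromal cells that is only a suspicion, but it stops me concluding much from one dose.

I'll try to remove just the excess. I'll run twofold steps from 0.125 µg/mL up through the planned dose, with each antibody alone and both together, in activated and resting medium. Both media get IgG-matched isotype wells. If overshoot is the explanation, rescue should appear partway along the series and fade as the resting-medium cells slow, with isotype doing nothing. If full blockade leaves resting-medium closure untouched, I can trust the saturating dose. If it slows those cells and nothing rescues, I'll try lower and intermediate doses before blaming other mediators.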